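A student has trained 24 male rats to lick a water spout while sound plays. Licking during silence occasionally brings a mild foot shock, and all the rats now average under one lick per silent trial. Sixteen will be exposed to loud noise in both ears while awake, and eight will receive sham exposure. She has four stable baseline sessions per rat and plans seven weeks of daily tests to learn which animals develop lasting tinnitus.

**1. Should the shock continue after exposure?**

Yes. Every rat, including shams, keeps its final training schedule and current. Use the lowest one-second shock that breaks spout contact, never in the first two seconds of silence. Punish at most half of silent licks, capped at two shocks per preceding sound band and ten per session.

**2. Wouldn't switching it off protect the tinnitus signal?**

The worry is that punishment teaches rats to treat tinnitus as silence. However, tinnitus-like licking can survive this limited schedule. Without shock, suppression weakens, and even shams can pass the baseline cutoff from the first test. Relearning may still explain some apparent recovery under shock, so interpret remission cautiously.

**3. Which rats count as lasting cases?**

Calculate licks per silent trial for each preceding band, excluding lick-free runs that begin with a sound trial. A rat qualifies if at least one band consistently exceeds the upper limit of its four baselines through weeks five to seven. Check that shams remain within the cutoff, sound licking is unchanged, and positive and negative rats have similar hearing thresholds.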